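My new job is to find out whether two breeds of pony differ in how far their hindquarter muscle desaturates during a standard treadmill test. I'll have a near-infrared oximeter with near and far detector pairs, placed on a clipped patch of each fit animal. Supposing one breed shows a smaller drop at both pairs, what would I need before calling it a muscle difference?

I'd need the fat depth under each patch. In lean human athletes cycling to exhaustion, thicker fat over the rectus femoris accompanies smaller drops even though near and far pairs agree. I can't assume ponies behave likewise, but agreement won't exclude an error common to both pairs. So I'll measure that depth in every animal and graph its walk-to-final-stage drop against it, comparing like sex and fitness. Should drops dwindle with depth, I'll try adjusting for depth first, and judge the breeds on the gap that is left.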